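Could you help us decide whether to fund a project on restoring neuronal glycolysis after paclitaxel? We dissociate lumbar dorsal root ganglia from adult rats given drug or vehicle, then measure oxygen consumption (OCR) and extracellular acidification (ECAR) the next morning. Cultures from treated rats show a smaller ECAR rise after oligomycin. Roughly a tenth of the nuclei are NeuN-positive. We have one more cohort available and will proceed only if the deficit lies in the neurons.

Most people would start by purifying the neurons, reasoning that so many glycolytic glia must supply much of the acid. In overnight cultures like yours, however, non-neuronal cells can contribute minimally to both ECAR and OCR, probably because the neurons are so much larger. Purification adds handling and risks losing large neurons. The evidence is narrow, so check your mixed preparation as follows.

1. Prepare one paclitaxel rat and one vehicle rat together. Spin the cells through 15% bovine serum albumin, resuspend in medium with 10% serum and cytosine arabinoside, and seed one uncoated assay plate.

2. Shortly after plating, wash some wells from each rat repeatedly with medium. Most neurons come away while the other cells stick. Pilot the delay and wash number by staining.

3. Culture overnight and assay washed and mixed wells with identical injections.

4. Fix, stain with NeuN and DAPI, and count the measured area. Confirm that washed wells kept plenty of non-neuronal cells, because empty wells also give little signal.

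5. From background-corrected rates per well, calculate the non-neuronal share as (washed rate / mixed rate) × (non-neuronal count in mixed wells / non-neuronal count in washed wells). Do this for both readouts in both groups, at baseline and under stimulation. Leftover neurons inflate the estimate. Washing may also remove attached satellite glia, and glia may behave differently alone.

6. Keep the mixed cultures if that share is too small to explain the deficit. Otherwise, enrich the neurons before deciding.

7. Normalize to total nuclei, analyze the rats as pairs, and confirm similar neuronal proportions. A drop from 10% to 8% neurons could alone mimic a deficit of about 20%.

If the deficit survives these checks, you have reasonable grounds to fund the project.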